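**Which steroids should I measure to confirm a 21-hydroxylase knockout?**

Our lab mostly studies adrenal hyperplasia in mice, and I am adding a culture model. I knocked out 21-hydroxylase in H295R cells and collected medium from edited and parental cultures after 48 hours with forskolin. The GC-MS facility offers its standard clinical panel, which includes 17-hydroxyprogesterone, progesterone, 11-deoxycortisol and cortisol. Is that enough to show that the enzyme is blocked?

H295R is a human adrenocortical line that expresses CYP17A1, and that makes the clinical panel a good fit. Your cells can make 17-hydroxyprogesterone, and they release it straight into the medium.

You would need something different for urine from your lab's mice. Their adult adrenals lack CYP17A1, and the resulting progesterone excess undergoes more hydroxylation than a human panel allows for. There the marker for both sexes is tetrahydroprogesterone with three added hydroxyl groups. No mouse metabolism takes place in your dishes, so go ahead with the facility's offer.

Submit replicate cultures of both lines, plus medium incubated without cells to reveal any steroids from the serum supplement. Subtract that background and normalize to cell protein. Then compare the ratio of 17-hydroxyprogesterone to 11-deoxycortisol, which are the enzyme's substrate and immediate product. A block should raise it sharply. If the product is too low to quantify, use the quantification limit and report the ratio as a lower bound. Give cortisol less weight, since even parental H295R cells can make rather little.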